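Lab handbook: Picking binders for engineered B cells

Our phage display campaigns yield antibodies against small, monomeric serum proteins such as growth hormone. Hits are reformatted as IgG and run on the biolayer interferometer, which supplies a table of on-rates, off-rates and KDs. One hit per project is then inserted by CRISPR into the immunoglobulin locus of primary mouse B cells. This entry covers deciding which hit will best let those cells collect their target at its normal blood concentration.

1. Use the interferometry table only to separate broad classes, such as nanomolar from micromolar. Like SPR, it measures antibody outside the membrane, and hits a few fold apart can change places as B cell receptors.

2. Express every shortlisted hit as membrane immunoglobulin in B cells, in the intended isotype, alongside a nonbinding receptor. This step matters most, because using a monomeric antigen does not guarantee that soluble affinity carries over.

3. Stain surface immunoglobulin with a Fab and apply one narrow gate throughout. The Fab avoids crosslinking, and the gate stops high expression from passing for tight binding.

4. Titrate singly biotinylated antigen from physiological levels to saturation. Include the host species' protein, since the cells must eventually capture that version.

5. Repeat with unlabeled antigen and a noncompeting detection antibody, to exclude an effect of the label. Subtract background and divide by the saturated value. Keep washes brief and equally timed, because this occupancy reflects retention as well as binding.

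6. Load labeled antigen and add excess unlabeled competitor to prevent rebinding. Fit signal = background + amplitude × exp(−koff × t), and report 0.693/koff as the half-life.

7. Rank by occupancy near the blood concentration, with half-life as corroboration. Cell results overrule the instrument because they describe the form we will use.

8. Confirm signaling by preloading low-nanomolar biotinylated antigen, crosslinking with avidin and recording calcium. Use anti-IgM as the positive control for IgM receptors. Avoid ranking on responses to high-dose soluble antigen, which need not track capture at low doses.

9. Before committing to an animal model, transfer cells into the intended strain. About a week later, stain spleen and draining lymph nodes for bound endogenous antigen, since capture can depend on the host.

Evidence for rank reversal is sparse, and isotype, membrane context and biosensor error could each contribute. Membrane expression will not necessarily strengthen binding, so let steps 2 to 7 settle each panel.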